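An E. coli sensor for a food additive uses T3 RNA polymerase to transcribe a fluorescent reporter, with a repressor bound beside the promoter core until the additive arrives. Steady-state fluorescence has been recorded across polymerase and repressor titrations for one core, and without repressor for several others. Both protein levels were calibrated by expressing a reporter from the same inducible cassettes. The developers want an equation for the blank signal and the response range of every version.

Begin with a promoter that is empty, polymerase-bound or repressor-bound. Give these states weights 1, x^m and (R/K_R)^n. Here R is repressor level, and drive x = T/K_A is polymerase level divided by the core's activation constant. Multiplying the active fraction by a maximum α and adding background β gives ordinary competitive binding.

As R grows, that expression falls to β for every core. Real T7-family promoters level off higher, with an excess proportional to drive, so even a fitted constant floor fails when the core changes. We must add an empirical term:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

It sits outside the fraction because leak keeps growing after activation saturates. Its mechanism is unproven.

Fit α, β, m and the reference K_A without repressor, leaving m free. The repressor curve's transition gives K_R and n, and its plateau gives δ = (floor − β)/x. Other cores need only K_A, from unrepressed output at subsaturating polymerase. Refit K_R, n and δ if the operator arrangement or polymerase type changes. To check, plot floor minus β against x, expecting one line through the origin.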